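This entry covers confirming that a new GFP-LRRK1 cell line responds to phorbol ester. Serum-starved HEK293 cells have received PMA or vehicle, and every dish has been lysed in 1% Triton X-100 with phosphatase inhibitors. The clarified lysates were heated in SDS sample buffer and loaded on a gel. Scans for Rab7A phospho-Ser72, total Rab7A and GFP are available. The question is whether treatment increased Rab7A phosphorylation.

These bands arise from phosphorylation inside living cells. Triton causes underestimates when immunoprecipitated LRRK1 must work in a subsequent reaction, which calls for 0.3% CHAPS or 1% digitonin. These lysates went straight into sample buffer, so proceed normally.

1. Keep the Triton buffer, because it extracts about twice as much Rab7A as those alternatives.
2. Divide phospho-Rab7A by total Rab7A in each lane to correct for substrate loading.
3. Compare PMA with vehicle, checking that GFP signals are similar so that expression differences do not explain the change.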